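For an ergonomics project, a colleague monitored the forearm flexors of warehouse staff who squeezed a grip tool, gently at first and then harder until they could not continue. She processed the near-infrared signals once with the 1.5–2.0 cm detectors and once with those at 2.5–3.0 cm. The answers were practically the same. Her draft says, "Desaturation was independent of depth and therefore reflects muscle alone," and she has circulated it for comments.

Processing the data twice was useful, but it supports a narrower sentence: "The choice between these separations made little difference." Both light paths cross the same subcutaneous fat. At rest, fat and muscle have similar saturations, so the mixture goes unnoticed. During work, fat changes less and can hold both readings up by a similar amount. The slope calculation removes thin absorbers such as skin pigment, but it does not remove a layer millimetres deep.

The main omission is a measurement of that layer. She should invite everyone back, slim staff included, and record adipose thickness where the probe sat.

The existing files will supply the rest. For each detector pair, she needs total hemoglobin, HbT = HbO + HbR, summing the oxygenated and deoxygenated forms with myoglobin included, and then SmO2 = 100 × HbO/HbT. Each worker's fall should run from gentle gripping to exhaustion, because the transition from rest can itself change perfusion and tissue shape. She should also tabulate 100 × (HbT_long − HbT_short)/HbT_short. Positive values would suggest that the longer paths reach more hemoglobin-rich muscle beneath a poorer surface layer, which would undercut her claim that depth is irrelevant.

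The central figure should show fall against thickness, with one point per worker and a line, fall = a + b × thickness, for each pair. She should give both slopes with confidence intervals and ask whether sex or fitness could account for them. If thicker fat goes with smaller falls, the draft should describe desaturation as probably attenuated, and comparisons between workers should allow for thickness. A level line from few people or a narrow thickness range would be inconclusive.

Borrowing a second oximeter would not resolve this, since it could share the bias. Nor should she borrow a correction, as the evidence is sparse, correlational and drawn from the thigh. If the staff cannot return, she should write that the contribution of fat is unknown.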